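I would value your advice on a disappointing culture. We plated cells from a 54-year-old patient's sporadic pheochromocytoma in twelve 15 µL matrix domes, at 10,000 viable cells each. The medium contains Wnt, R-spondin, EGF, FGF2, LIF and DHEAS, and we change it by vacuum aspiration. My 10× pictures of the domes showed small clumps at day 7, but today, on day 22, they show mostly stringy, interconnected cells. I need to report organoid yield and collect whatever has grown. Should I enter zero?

Please look at the rest of each well before entering anything. A stringy network at three weeks fits a productive culture, in which organoids may already be growing outside the dome from cells that migrated there.

Today, acquire 4× tiles out to the walls and through the matrix, and repeat this weekly. Put away the vacuum line. Locate any loose organoids, pipette slowly from elsewhere, and search the spent medium under the microscope.

Expect the network to condense over the next week or so into something resembling a huge organoid. Record it as a dense cluster and exclude it from yield. List outside organoids and inside organoid-like structures separately, per 10,000 cells and with the day. Apply a constant size limit, and use your earliest pictures to discount plated aggregates as far as possible.

First passage may take five to nine weeks. Collect the medium and a floor rinse first, then dissolve the dome, keeping the cluster apart. Rescan to check recovery.

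Few tumours underpin this advice, so your scans must show whether it fits yours.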